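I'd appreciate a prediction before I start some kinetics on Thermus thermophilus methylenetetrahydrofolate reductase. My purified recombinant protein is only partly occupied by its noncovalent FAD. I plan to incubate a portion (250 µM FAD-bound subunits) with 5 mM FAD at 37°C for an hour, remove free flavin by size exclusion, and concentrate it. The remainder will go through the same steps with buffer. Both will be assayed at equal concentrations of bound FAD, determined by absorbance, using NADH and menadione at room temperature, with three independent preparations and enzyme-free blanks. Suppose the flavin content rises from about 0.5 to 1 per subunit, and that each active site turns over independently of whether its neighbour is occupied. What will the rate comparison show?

The two rates should be the same within experimental error, giving a ratio close to 1.

Only subunits containing FAD can pass electrons from NADH to menadione, so matching bound FAD matches the number of working sites. Since each site turns over independently of its neighbour, filling the empty ones adds sites without making any of them faster. Size exclusion removes the free flavin that would otherwise inflate your absorbance reading, and the buffer-treated portion shares the warming and handling.

The untreated assay will contain about twice as much protein to supply the same flavin. Expressed per milligram of protein, the reconstituted enzyme will therefore be about twice as active.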